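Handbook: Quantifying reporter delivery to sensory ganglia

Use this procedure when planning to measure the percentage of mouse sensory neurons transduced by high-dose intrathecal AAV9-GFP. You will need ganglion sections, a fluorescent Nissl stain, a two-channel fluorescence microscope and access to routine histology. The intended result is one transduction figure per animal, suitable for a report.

1. Outline neurons on the Nissl channel and calculate GFP-positive outlines divided by all outlines. Treat this as a possible underestimate, because in this preparation some intensely GFP-positive neurons lack the stain and never get outlined.
2. Image your highest-expressing ganglia without saturating GFP, since saturation hides nuclei.
3. Search outside the outlines for GFP-positive, Nissl-negative neurons with visible nuclei. Inspecting the outlines alone cannot expose them.
4. Add these cells to both numerator and denominator, because they were missing from both. The change may be slight. If it leaves your conclusion intact, use the Nissl-only value.
5. If the change matters, first try searching every sample, and present both values. This adjustment has not been validated and could inflate the result, as it retrieves only positive cells.
6. Assess damage separately, because some neurons are replaced by satellite glial nodules and cannot be counted in any channel. Blind scoring of hematoxylin and eosin sections for these nodules and mononuclear infiltrates is suitable.
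7. Whenever lesions are present, specify that your denominator is surviving neurons.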